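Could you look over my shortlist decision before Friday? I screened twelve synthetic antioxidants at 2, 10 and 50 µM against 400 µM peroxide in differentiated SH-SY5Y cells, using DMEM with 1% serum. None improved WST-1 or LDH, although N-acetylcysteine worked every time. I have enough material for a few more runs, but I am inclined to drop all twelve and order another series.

Spend that material on a Neurobasal retest. Your medium can make a protective compound look inactive while N-acetylcysteine continues to work. For now, write "no protection detected in this medium at this injury level."

1. After differentiation, give cells one day in serum-free, phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and antibiotics. Run DMEM alongside if supplies allow, but prioritize Neurobasal.
2. Establish peroxide doses and compound toxicity afresh in each medium. Match the injury, because heavier damage leaves more room for rescue.
3. Apply compounds and peroxide together for 24 hours. Use twofold steps or finer, as fivefold gaps could miss a narrow window.
4. Include 1 mM N-acetylcysteine and 5 µM carnosic acid. Should the latter fail in Neurobasal, examine its stock and the injury before accepting any negatives.
5. Collect both readouts with cell-free blanks. Express rescue as a percentage of each medium's gap between peroxide and vehicle, with confidence intervals. Claim a medium difference only if the compound-by-medium interaction supports it.

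Support for this comes from a single laboratory, and Neurobasal is not known to predict animal results better. Drop the candidates that stay negative in a valid retest.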